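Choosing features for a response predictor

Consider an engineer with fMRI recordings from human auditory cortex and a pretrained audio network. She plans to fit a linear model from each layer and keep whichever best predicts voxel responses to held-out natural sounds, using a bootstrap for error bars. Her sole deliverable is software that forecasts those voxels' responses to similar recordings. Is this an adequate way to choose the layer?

Yes. Trouble arises when a best layer is presented as the stage to which an auditory region corresponds. Regression and representational similarity analysis each give reproducible group-averaged assignments but agree only weakly, so such claims need both.

Here, prediction accuracy is itself the goal, and regression measures it directly. Another metric's preference would not make the forecasts worse. She should fit cross-validated ridge regression for each layer, select the most accurate, score it on sounds kept out of that selection, and bootstrap the score. She can then ship that predictor.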